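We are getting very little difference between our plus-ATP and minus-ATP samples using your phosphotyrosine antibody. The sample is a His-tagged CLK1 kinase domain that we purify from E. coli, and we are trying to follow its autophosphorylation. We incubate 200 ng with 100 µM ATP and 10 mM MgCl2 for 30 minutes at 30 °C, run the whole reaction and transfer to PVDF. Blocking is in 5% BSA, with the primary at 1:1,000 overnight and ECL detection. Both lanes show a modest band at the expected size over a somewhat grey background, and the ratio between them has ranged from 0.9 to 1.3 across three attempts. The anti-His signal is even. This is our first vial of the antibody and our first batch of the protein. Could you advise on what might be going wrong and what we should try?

Most likely your CLK1 already autophosphorylated in E. coli, leaving little for added ATP to do. Weak or nonspecific detection is also possible, given the grey background.

To distinguish these, treat some protein with lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30 °C. Blot it beside mock-treated protein and a positive control, such as pervanadate-treated cell lysate.

- If the band disappears, the antibody is working and the protein was already phosphorylated. Repurify the treated kinase, add 1 mM activated vanadate, and sample from 0 to 60 minutes with 1 mM ATP. Co-expressing lambda phosphatase is the better long-term preparation.
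- If the band persists and the control is strong, suspect nonspecific binding or resistant phosphate. Kinase-dead CLK1 will separate the two, since it should carry no phosphotyrosine.
- If the control is weak or grey too, use fresh, filtered BSA in TBST, dilute the secondary further and lengthen the washes. If it still fails, send us the lot number and images, as the vial may be at fault.

CLK1 autophosphorylates largely on serine and threonine, so the tyrosine signal may stay modest. A Phos-tag gel or intact mass measurement would follow the overall reaction better. If dephosphorylated protein shows no change there either, check the batch's activity on a substrate such as SRSF1.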